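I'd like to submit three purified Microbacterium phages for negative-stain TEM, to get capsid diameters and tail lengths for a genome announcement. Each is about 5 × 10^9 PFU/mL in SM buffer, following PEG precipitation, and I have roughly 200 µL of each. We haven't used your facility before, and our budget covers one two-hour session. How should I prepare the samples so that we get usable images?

Your titre should be adequate, but I'd remove residual PEG and concentrate the phage first, since PEG causes clumping and uneven staining. Keep half of each sample as a backup. Dilute the other 100 µL to 1 mL in gelatin-free SM, spin at about 20,000 × g for an hour at 4 °C, and remove the supernatant from the probably invisible pellet. Let it resuspend overnight in 20 µL of the same buffer without vortexing, then check the titre, aiming for at least 10^10 PFU/mL. If recovery is poor, wash the backup in a 100 kDa centrifugal filter instead.

Arrange staining before the session, and confirm whether staff do it and whether it's included in the price. Apply 3 to 5 µL to a freshly glow-discharged carbon-coated grid for one minute, blot, rinse on two drops of water, stain with 1 to 2% uranyl acetate for 30 seconds, then blot and dry. Avoid phosphate buffers, which precipitate the stain. Make two grids per phage, giving the second five minutes to adsorb in case particles are sparse.

Allow about 30 minutes per phage, imaging at roughly 30,000 to 60,000×. Aim for 10 to 20 intact particles each, with full heads and unobscured tails. Save calibrated originals and measure afterwards in ImageJ, tracing curved tails with the segmented line tool, and report the mean, standard deviation and number measured.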